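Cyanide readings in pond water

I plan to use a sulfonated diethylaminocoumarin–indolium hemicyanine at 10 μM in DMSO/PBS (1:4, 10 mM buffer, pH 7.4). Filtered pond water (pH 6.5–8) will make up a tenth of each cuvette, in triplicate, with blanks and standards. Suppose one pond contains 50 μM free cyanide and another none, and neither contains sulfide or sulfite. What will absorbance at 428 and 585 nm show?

The 585 nm band belongs to the conjugated hemicyanine. Cyanide addition at the indolium carbon breaks that conjugation, leaving a coumarin that absorbs near 428 nm. Tenfold dilution gives 5 μM cyanide against 10 μM dye, enough to convert at most half.

Hydroxide could attack the same carbon, and acid could protonate the diethylamino group, but either would require a large pH shift. Pond water at pH 6.5–8, diluted tenfold into phosphate, should move the pH by roughly a tenth of a unit at most. The DMSO and buffer are common to blanks and standards, so their effects cancel. Filtration leaves dissolved humic colour, but after dilution this should add only a small offset at 428 nm, which a dye-free sample can correct. Cyanide is mostly HCN at this pH, but prompt filtration without vacuum and capped cuvettes keep losses small.

The cyanide-containing pond should therefore show lower absorbance at 585 nm and higher absorbance at 428 nm, matching a 5 μM in-cuvette standard read after the same interval. The 585 nm band will fall by up to about half. The cyanide-free pond should resemble the dye blank.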